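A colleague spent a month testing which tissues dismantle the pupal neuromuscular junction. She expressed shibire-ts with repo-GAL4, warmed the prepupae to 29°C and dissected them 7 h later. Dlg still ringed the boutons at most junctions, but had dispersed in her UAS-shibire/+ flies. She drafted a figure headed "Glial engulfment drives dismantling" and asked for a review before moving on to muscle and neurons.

Most people would start with the same comparison, because UAS-only flies control for the shibire transgene and the heat. However, repo-GAL4 by itself can leave around 50-70% of junctions arrested at this stage. Her striking phenotype could be mostly or wholly background. That range rests on narrow evidence and its cause is unknown, so she must measure her own stock as follows.

1. Put muscle and neurons on hold. Start driver × UAS-shibire, driver × background strain and UAS-shibire × background strain together. The driver-only cross is the one that decides what her figure means.
2. Begin checking a second glial driver, such as Gliotactin-GAL4, without shibire.
3. Keep all crosses at 18°C, then transfer white prepupae to 29°C at the same time.
4. At 7 h, examine muscle 4 of segment A3. Record postsynaptic arrest where Dlg surrounds boutons continuously with no filopodia. Record presynaptic arrest where HRP reveals two or more distinct, linked boutons. Tally these separately, because their backgrounds can differ.
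5. For each score, subtract the higher control proportion from the experimental proportion. Attach a confidence interval that allows for several junctions coming from one animal. This gives excess arrest, which should not be read as the fraction of the work done by glia.
6. If the driver alone arrests many junctions, backcross it or switch. A baseline of two-thirds leaves only one-third available for any effect, however many pupae she opens.
7. Confirm the result with an independent driver that has a low baseline, and inspect developmental landmarks to rule out general delay.
8. Image glial processes between 2 and 5 h, before most have withdrawn. Include driver-only animals, since lingering processes can accompany arrest without shibire.

If an excess survives, she can report that glia contribute. The heading still needs changing, because this experiment does not demonstrate engulfment.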